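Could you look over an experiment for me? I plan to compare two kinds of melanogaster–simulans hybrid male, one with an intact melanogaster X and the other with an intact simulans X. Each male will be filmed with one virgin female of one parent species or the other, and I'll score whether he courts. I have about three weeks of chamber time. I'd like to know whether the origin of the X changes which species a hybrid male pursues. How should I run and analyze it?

Your males differ by an entire X chromosome, and pure-species females can reveal the effect of that swap. The females you propose are the right ones.

The trouble with such assays comes when hybrids keep a simulans X and receive just one piece of the melanogaster X. Those males can have a shifted preference and still reject melanogaster females, which is why a segment screen may need F1 females as targets. You aren't dividing the chromosome, so you have no need to rear a third kind of female.

1. Collect both classes of male as virgins, and hold them to the same age under the same conditions. Use one strain of each species for the females, and match their ages too.

2. Run all four combinations of male and female on every test day, at the same point in the light cycle. Randomize chamber positions and use each fly once. Include some pure-species males with their own females to show that conditions support courtship.

3. Fix the observation period and the definition of courtship beforehand. Have the films scored under coded names.

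4. For each male class, report the fraction courting melanogaster and the fraction courting simulans, with confidence intervals. Subtract the second from the first to describe that class's preference. Having both targets lets you distinguish a generally sluggish male from one with a different preference.

5. Test whether preference differs between classes, using the interaction of X origin and female species in a logistic model that includes day. Use a penalized fit if any combination has no courtship at all.

If the X matters in the expected direction, males with the melanogaster X will lean further toward melanogaster females than males with the simulans X do. Describe the crosses in your report so readers can see what else each class inherited. Book the chambers and go ahead with the two pure-species targets.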